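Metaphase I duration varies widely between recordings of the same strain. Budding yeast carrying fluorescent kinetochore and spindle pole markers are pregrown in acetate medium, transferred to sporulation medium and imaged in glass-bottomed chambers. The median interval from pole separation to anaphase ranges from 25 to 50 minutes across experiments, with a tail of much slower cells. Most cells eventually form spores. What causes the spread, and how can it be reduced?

The likeliest cause is variable stress in the chamber, chiefly from poor oxygen supply and excitation light. Sporulating yeast depend on respiration, so cell density and medium depth matter, and delayed cells can still make spores. Temperature drift comes next, followed by differences in pregrowth.

To separate these, split one culture between sparse and dense chambers, and image fields in each at your usual light dose and a quarter of it. A density effect suggests oxygen or medium depletion, while a dose effect indicates phototoxicity. In existing movies, check whether cells entering metaphase later take longer, which suggests accumulating stress.

Keep cultures shaking in flasks ten times their volume until shortly before the divisions, then load a sparse monolayer under shallow medium with a gas-permeable cover. Start with stacks every five minutes, minimize blue light, and hold 30°C measured in the chamber. Standardize pregrowth time and transfer density, typically around OD600 1.8. If variation persists, try perfusion, or an inducible NDT80 release to shorten time on the microscope.

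Some slow cells are expected, because the spindle checkpoint waits for homologues to attach properly. If the tail survives these changes, its disappearance in a mad2 deletion would support that explanation. Score anaphase by one fixed rule, ideally checked against Pds1 loss, and compare strains side by side, treating each day as a replicate.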